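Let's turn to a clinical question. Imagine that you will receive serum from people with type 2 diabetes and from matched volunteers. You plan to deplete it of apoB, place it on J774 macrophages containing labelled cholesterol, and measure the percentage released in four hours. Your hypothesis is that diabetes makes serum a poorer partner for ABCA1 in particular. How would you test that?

Your first instinct is probably to stimulate all the cells with cAMP and compare the totals. That gives you overall capacity, but it includes whatever would have left without stimulation. With C57BL/6 mouse serum, we know that cAMP adds at most two percentage points, about a fifth of the total or less. Human serum may give a different share, so measure it. The extra wells are cheap.

Put every person's serum on two sets of triplicate wells, one pretreated for 16-18 hours with 0.3 mM cpt-cAMP and one left alone. Divide medium counts by medium plus cell counts, multiply by 100, and take away each set's serum-free blank. Now subtract untreated from treated, keeping any negative answers.

Run lipid-free apoA-I both ways on that plate too. A severalfold jump says you can proceed, while hardly any jump sends you back to the cells and induction.

Then show me three numbers per person, the two totals and the gap between them, and test your ABCA1 hypothesis on the gap, with people as your replicates.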